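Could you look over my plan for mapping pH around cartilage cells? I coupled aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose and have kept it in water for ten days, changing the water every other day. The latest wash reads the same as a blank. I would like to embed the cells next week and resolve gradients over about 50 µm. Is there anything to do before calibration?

Maps made now could misrepresent your gradients, because perhaps half the signal may come from unbound, diffusing dye. Agarose releases it so slowly that a blank wash proves little, even after weeks.

Before adding cells, dissolve and reprecipitate the polymer, using solvent-resistant filters and excluding light.

1. Filter, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes.
3. Add acetone until precipitation stops, filter, and rinse with 100 mL acetone.
4. Soak overnight in 200 mL acetone.
5. Filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.

Recast at 1.5% from boiling water, cover with water, and measure fluorescence recovery after photobleaching. Bleach several 10 µm spots on a confocal, following each for 500 seconds and one for 1–2 hours. Divide the intensity regained by the intensity bleached away. The plateau estimates the mobile fraction and should be indistinguishable from zero. Save some water-washed gel as a positive control, and repeat the purification if your purified gel recovers.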